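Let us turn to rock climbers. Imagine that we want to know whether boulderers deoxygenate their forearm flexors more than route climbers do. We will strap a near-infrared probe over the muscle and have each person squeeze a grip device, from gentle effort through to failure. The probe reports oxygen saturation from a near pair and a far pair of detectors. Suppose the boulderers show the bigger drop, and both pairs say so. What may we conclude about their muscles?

Very little, until we know what lies on top of those muscles. Two readings with a common bias can agree beautifully. In the rectus femoris of lean athletes cycling to exhaustion, near and far pairs give similar drops, and still the people with thicker fat show smaller ones.

So take calipers to the probe site on every climber. Run one grip protocol, and plot each person's drop against fat thickness, comparing like with like for sex and fitness. If the drops shrink as the layer thickens, try matching the groups on thickness or adjusting for it, and see whether the boulderers still differ.

Is that sure to work? You can rely on the logic that agreement does not exclude a shared bias. The pattern itself is known in the cyclist's thigh and isn't established for the forearm, which is why you draw your own plot. And adjustment is only a first thing to try, since thickness may travel with real differences in fitness. For our climbers, then, we measure the fat first and discuss the muscle second.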